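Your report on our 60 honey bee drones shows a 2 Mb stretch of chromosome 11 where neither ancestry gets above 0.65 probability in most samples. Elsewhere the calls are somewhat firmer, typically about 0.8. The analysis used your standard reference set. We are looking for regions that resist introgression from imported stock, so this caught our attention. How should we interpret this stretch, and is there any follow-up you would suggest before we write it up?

I would treat this stretch as unresolved ancestry, which is not yet evidence of resistance to introgression. A resistant region should show confidently native ancestry in more drones than the rest of the genome does.

The likeliest explanation is that our standard references fit your bees imperfectly. Even 0.8 is modest for haploid drones, which have no phasing errors, so this may be the weakest part of a generally weak analysis. The remedy is a rerun with verified native bees from your area and the stock actually imported, ideally 20 to 30 unrelated drones of each.

Alternatively, the two lineages may be very similar here, or the markers sparse or poorly mapped. Better genotyping can help with the markers, but not with true similarity. A third possibility is an inversion or other long haplotype missing from the references. That deserves a look because 2 Mb would typically span 40 cM or more in honey bees.

The quickest way to separate these is to plot reference Fst, marker density, depth and heterozygous calls along chromosome 11 in 50 kb windows. An Fst trough means the references cannot distinguish the ancestries there. Odd depth or heterozygous calls in drones indicate duplications or mismapping, so mask those sites and confirm that everything uses Amel_HAv3.1. Then run a PCA on the region alone. Distinct clusters with strong linkage disequilibrium suggest a haplotype block, which is best analysed as one locus.

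If the rerun shows confident native ancestry, test whether the deficit of imported ancestry exceeds the genome-wide extremes in neutral simulations using your admixture history and local recombination rates. Average the probabilities, since dropping uncertain calls can create a false deficit, and account for drones that share a queen. Replication in other colonies would strengthen the case considerably.

If it stays ambiguous, report it as a region where ancestry could not be assigned and exclude it from your candidates.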